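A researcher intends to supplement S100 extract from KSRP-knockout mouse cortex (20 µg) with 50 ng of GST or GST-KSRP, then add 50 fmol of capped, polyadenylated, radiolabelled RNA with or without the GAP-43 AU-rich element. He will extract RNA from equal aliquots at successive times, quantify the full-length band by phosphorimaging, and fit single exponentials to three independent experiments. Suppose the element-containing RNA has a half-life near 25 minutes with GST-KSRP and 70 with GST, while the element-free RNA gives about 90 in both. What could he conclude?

It helps to turn those half-lives into rates. The element-free RNA disappears at about 0.008 per minute with either protein, while the element-containing RNA goes from about 0.010 with GST to 0.028 with GST-KSRP. The extra decay therefore needs both the element and the fusion protein, and the knockout extract means there is no endogenous KSRP to blur the comparison.

My first thought would be a ribonuclease carried along with the GST-KSRP preparation. To explain the result, it would have to nearly triple the loss of one RNA while leaving the other untouched. An ordinary contaminant should attack both, so the unchanged 90-minute half-life makes this unlikely. Incubating the RNA with the fusion protein alone would also show whether the extract is required, should he want to claim that KSRP recruits its decay machinery.

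I also considered whether the dose is so high that protein simply coats the RNA. At roughly 100 kDa, 50 ng is about 0.5 pmol, a tenfold molar excess over substrate. That is reasonable for occupying a binding site amid competing extract proteins, and indiscriminate coating should have affected the control RNA too. Nor should bound protein hide intact RNA from the measurement, since he extracts each aliquot before running it.

He could conclude that adding KSRP to knockout cortical extract accelerates decay about 2.8-fold, in a manner that depends on the GAP-43 AU-rich element. The small difference between 70 and 90 minutes might reflect other element-binding factors, but he should interpret it only if the fits clearly separate the two. Because he measures loss of the full-length band, the result does not say whether deadenylation or attack on the RNA body comes first, and the half-lives belong to the extract and need not match those in neurons. Within that scope, his straightforward reading is sound.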